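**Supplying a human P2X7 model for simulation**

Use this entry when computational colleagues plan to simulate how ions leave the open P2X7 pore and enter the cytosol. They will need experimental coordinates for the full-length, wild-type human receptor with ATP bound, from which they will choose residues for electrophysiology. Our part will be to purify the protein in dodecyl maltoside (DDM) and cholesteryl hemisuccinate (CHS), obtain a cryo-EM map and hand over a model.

1. **Make the cytoplasmic domain a requirement from the outset.** Predicted exit routes depend on the protein below the pore. At low CHS, the human receptor can give good density everywhere except the cap, C-cys anchor and ballast, a difficulty that mouse and rat protocols will not warn you about. A model lacking these parts would let ions pass through space that protein should occupy.

2. **Homogenize membranes in Tris-buffered saline with 15% glycerol.** An even suspension gives the detergent uniform access.

3. **Solubilize in 40 mM DDM with about 17 mM CHS Tris salt.** This is the key choice, because it delivers open-state and closed-state human maps with the cytoplasmic domain in place. Why it works is still uncertain. Prepare the mixture yourself at roughly 2:1 by weight, since it holds about twice the CHS used for mouse and much more than 5:1 or 10:1 stocks.

4. **Affinity purify in pH 8.0 Tris-buffered saline containing 5% glycerol, 1 mM DDM and 0.2 mM CHS.** The increase applies only to solubilization, so the mouse buffer serves here.

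5. **Polish by size exclusion in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM.** This removes aggregates and needs no CHS. Add ATP before freezing grids.

6. **Inspect the intracellular end before trusting the overall resolution.** If it is poorly defined, use focused 3D classification to find complete particles and a gel to detect cleavage. Refine the complete class when it is large enough, as that saves a new purification.

7. **Do not reject the map for lacking bound CHS.** The apo receptor shows two molecules per subunit, but the open receptor shows none while retaining its cytoplasmic domain.

8. **Release coordinates built from the complete reconstruction.** Residue selection should rest on observed structure, so mark any unmodeled loops and send the map along with the model.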